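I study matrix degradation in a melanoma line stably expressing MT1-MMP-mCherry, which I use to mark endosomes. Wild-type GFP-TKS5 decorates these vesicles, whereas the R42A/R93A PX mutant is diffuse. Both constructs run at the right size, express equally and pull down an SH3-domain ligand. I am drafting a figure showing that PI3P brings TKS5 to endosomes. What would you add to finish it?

First split that mutant, because it removes two functions. R42A abolishes detectable phosphoinositide binding but largely preserves MT1-MMP association and endosomal recruitment. R93A largely preserves lipid binding but abolishes the other two. Your diffuse signal could therefore mostly reflect lost association with your marker. Equal expression and SH3 binding cannot exclude this.

1. Make R42A and R93A separately, in both full-length TKS5 and the isolated PX domain.
2. Test each on lipid strips and by co-immunoprecipitation with MT1-MMP, alongside wild type and the double mutant. This is the decisive step: confirm that each single mutant loses one activity and keeps the other, which also argues against gross misfolding.
3. Segment the endosomes and measure their GFP intensity in cells with comparable TKS5 expression. Hold MT1-MMP constant, since extra partner can drive recruitment. Expect only a slight drop with R42A, which punctate-or-diffuse scoring could miss.
4. Image wild-type TKS5 while adding 6 µM SAR405, which inhibits VPS34 and depletes endosomal PI3P within 15 minutes. The invadopodial pool depends on another lipid and should persist.
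5. Remove endogenous MT1-MMP, then compare matched amounts of full-length MT1-MMP and a version lacking the cytosolic tail. Remaining endogenous protein can make a complete tail requirement look slight.

If R42A and SAR405 each reduce recruitment modestly, while R93A and tail deletion abolish it, conclude that MT1-MMP association dominates and PI3P assists. Until then, your legend should say that recruitment requires an intact PX domain and that the lipid contribution is unresolved.

These expectations rest mainly on cancer cells overexpressing MT1-MMP, so check endogenous levels, where lipid could matter more. Strips may also miss residual bilayer binding. Finally, write "associates with", because direct binding between the purified domain and tail has not been shown.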